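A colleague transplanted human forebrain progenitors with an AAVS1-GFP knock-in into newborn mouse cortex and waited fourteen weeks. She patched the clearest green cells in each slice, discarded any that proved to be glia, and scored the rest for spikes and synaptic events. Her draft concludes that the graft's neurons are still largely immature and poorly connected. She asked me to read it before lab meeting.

Discarding glia removes unwanted green cells, but it cannot recover neurons that stopped being green. Differentiation can silence GFP even at AAVS1, so her sample may omit the most mature, connected neurons. How much this matters is poorly established. I suggested selecting STEM121-positive, MAP2-positive cells without viewing GFP, then counting, per mouse, how many have enough unamplified fluorescence to target at the rig. If many are dark, she should record some, fill them and verify that they are human. The graft may indeed be immature, but for now her conclusion covers only GFP-positive neurons.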